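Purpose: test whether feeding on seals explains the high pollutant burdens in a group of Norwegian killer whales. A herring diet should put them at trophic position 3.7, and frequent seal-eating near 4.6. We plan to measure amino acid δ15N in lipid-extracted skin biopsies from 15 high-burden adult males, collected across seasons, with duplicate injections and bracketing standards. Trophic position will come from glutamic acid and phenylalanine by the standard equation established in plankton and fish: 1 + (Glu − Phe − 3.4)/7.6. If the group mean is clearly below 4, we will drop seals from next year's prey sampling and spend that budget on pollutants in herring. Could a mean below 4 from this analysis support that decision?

The sampling is well matched to the question. High-burden males are the relevant animals, collection across seasons reduces the chance of missing seasonal predation, and duplicate injections with standards address analytical error. Phenylalanine also provides an internal correction for the food web's baseline.

Whales eating herring should indeed return a value below 4. The concern is whether whales eating seals could do so too. The equation assumes that every trophic step widens the gap between glutamic acid and phenylalanine by 7.6‰. That increment depends on the consumer's nitrogen metabolism, and it is expected to be smaller in urea-excreting carnivores on protein-rich diets than in the plankton and fish used for calibration, though results in whales differ between labs. A seal diet includes two such mammalian steps, from fish to seal and from seal to whale.

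The proposal's figures place herring at 2.7, with frequent seal-eaters 1.9 steps higher. If those steps averaged 4‰, for illustration, the equation would return 2.7 + 1.9 × 4/7.6, or 3.7, exactly the value assigned to a herring diet. Any average increment below about 5.2‰ would put seal-eaters under 4. The true increment in these whales is unknown, but such values are plausible, and neither more biopsies nor better precision would remove the bias.

Substituting another assumed increment would leave the decision resting on an uncertain constant. A more direct benchmark is skin from known herring-feeding killer whales, analysed identically, since these animals share the physiology and seal-eaters should lie above them.

A mean below 4 from this equation therefore cannot justify dropping seals. I recommend comparing the group's Glu − Phe values with those of herring-feeding whales, and keeping seals in the prey sampling unless that comparison rules out a meaningful elevation.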